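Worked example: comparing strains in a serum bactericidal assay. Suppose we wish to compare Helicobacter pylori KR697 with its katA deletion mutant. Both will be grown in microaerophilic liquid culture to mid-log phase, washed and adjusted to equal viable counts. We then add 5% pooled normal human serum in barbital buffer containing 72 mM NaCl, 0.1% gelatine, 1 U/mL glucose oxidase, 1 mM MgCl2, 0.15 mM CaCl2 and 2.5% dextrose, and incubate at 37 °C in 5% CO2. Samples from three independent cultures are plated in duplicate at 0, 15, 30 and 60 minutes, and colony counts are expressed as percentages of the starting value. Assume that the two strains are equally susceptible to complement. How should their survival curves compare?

Equal complement susceptibility gives matching curves only if nothing else kills the strains differently. An hour in air with 5% CO2 should itself do little harm, but this buffer contains both glucose oxidase and its substrate, so it generates hydrogen peroxide.

Dextrose at 2.5% is about 140 mM, enough to run the enzyme near its nominal rate of 1 mM peroxide per minute. Dissolved oxygen, roughly 0.2 mM, runs down first. Peroxide should therefore reach a few tenths of a millimolar within minutes, then climb as oxygen re-enters, potentially to millimolar levels. Buffer prepared beforehand will already contain it.

The parent has abundant catalase and should tolerate this exposure. The katA mutant must rely on peroxiredoxins, which are overwhelmed at such concentrations. Trace catalase in 5% serum is unlikely to provide dependable protection.

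The mutant's curve should therefore fall faster and further than the parent's, probably with a widening gap by 30 to 60 minutes, falsely suggesting that KatA protects against complement. Glucose oxidase should be omitted, and both strains tested in buffer alone and with heat-inactivated serum. Mutant killing that persists without active complement in the original buffer would confirm the artefact. Without the enzyme, the curves should coincide.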